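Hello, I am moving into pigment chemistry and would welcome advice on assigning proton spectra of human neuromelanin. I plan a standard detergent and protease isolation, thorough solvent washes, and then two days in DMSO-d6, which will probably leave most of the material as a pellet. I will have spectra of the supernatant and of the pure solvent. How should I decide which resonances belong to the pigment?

Save that pellet, because those two spectra cannot settle it. A small amount of readily soluble material can dominate a first extract, and even well-washed neuromelanin can give peaks that are missing from pure solvent yet vanish on re-extraction.

Extract the one pellet three times, using fresh DMSO-d6 for 48 hours each time, and compare the supernatants under identical settings. Vanishing peaks mark separable compounds, which need not be contaminants. Lasting peaks still carry no proof of a covalent bond. Keep going while the peak ratios change, and base your assignments on the later extracts.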